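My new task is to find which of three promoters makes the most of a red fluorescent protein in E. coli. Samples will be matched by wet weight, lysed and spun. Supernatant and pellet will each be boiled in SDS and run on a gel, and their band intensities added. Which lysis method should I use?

Unequal growth is the obvious concern, but matching by weight covers that.

I do notice a fraction that may collect more than one form of the protein, and such a pool overstates whichever form it's named for. Fluorescent aggregates can be bright, and sonication can move them into the supernatant, probably by breaking them small. The evidence is mixed, so for a solubility claim I'd check against extraction with mild B-PER detergent alone.

That shift may well happen here, but it only matters if the split between fractions is my answer. Whatever the supernatant gains, the pellet loses, and I'm adding them. I'll sonicate as usual, spin, load equal proportions of both fractions and rank the promoters by their summed bands.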